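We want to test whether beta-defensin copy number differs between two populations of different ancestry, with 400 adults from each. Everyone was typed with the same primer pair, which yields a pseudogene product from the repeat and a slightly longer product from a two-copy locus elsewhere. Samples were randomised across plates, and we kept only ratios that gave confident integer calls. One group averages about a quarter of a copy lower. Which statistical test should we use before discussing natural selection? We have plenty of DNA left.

Most people would go straight to a rank test on the integers, but that cannot distinguish fewer copies from fewer amplifiable copies. A primer-site variant can silence one pseudogene copy and leave a perfectly clustered call that is one too low. If the variant is commoner in one population, it could create your whole difference despite randomised plates.

1. Obtain independent counts in both groups, including confident calls. This step matters most. Use multiplex ligation-dependent probe amplification or about three paralog ratio tests with non-overlapping primer sites and different reference loci, preferably in functional genes.

2. Tabulate the original count minus the independent count, separately by population. An excess at −1 suggests dropout and needs investigating before any averaging. Losing one reference copy would, in principle, double the ratio instead.

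3. Amplify discordant DNA with primers outside the original sites, then clone and sequence it. Expect the variant in roughly one of N target clones for N true copies, so higher counts need many more clones. Verify that variant clones fail under your conditions and normal ones amplify.

4. Calculate q, the missed copies divided by total copies, for each group. If variants are randomly distributed, the chance of undercounting someone is 1 − (1 − q)^N. At q = 0.02, that is about 8% for four copies and 15% for eight. Evidence on actual frequencies is limited, and they depend on primers and ancestry, so use your own estimates.

5. Compare each distribution with multi-marker results from similar populations. Revisit the rejected samples, which may be concentrated at high counts.

6. Run your population test on the confirmed counts. If independent markers agree, this concern largely disappears.

Meanwhile, label the data "Copies detected by single-locus assay", with a note that undercounting, usually by one, has not been excluded. Leave individual calls unadjusted, and postpone any claim about selection.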